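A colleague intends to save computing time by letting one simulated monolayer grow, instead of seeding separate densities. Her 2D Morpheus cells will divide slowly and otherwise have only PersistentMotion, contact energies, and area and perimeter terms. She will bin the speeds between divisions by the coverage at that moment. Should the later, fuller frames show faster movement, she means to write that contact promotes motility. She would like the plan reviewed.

That sentence should wait for a second set of runs. Growth sweeps through a density series, and 2D PersistentMotion cells accelerate with density without a connectivity constraint but slow down with one. She should add ConnectivityConstraint, change nothing else, verify that a solitary cell still migrates, and regrow the monolayer through the full range of coverage. She can then compare speeds in matching coverage bins. A rise that persists can stay in her paper, while one that is lost should be presented as dependent on the connectivity setting.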